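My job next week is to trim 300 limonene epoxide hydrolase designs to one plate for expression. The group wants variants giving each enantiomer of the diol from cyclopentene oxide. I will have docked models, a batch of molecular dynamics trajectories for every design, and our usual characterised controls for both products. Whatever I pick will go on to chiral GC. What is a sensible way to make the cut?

The usual approach is to count near-attack conformations for each product, and its flaw is that it can choose the wrong enantiomer. With cis-stilbene oxide, this very enzyme gets miscalled about half the time, even with more simulation. Bulky or conjugating groups on the reacting carbons are what should make me wary.

Do I have any? Cyclopentene oxide is a small aliphatic epoxide with neither feature. Counting is reported to work for that class in this enzyme, so the enzyme's name alone gives me no reason to abandon it or pay for quantum chemical transition states.

I'll apply our normal distance and angle criteria to water attack at each carbon, pool each design's trajectories, and assign its preference from the larger count. Our controls go through in the same batch as the routine check that my settings recover both preferences and beat a majority guess. GC will tell us how selective the picks really are.

I'm going ahead with counting, and with the controls in order I'll fill the plate with the leading designs for each enantiomer.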